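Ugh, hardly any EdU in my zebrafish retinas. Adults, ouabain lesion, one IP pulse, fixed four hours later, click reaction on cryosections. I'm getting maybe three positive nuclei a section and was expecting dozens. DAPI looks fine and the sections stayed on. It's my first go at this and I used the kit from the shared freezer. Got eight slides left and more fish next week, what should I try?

My first bet is the shared kit, particularly the buffer additive, the reducing agent that goes off once dissolved. Discard it if it's yellow or brown, and make fresh regardless. Mix the cocktail in the listed order and use it within 15 minutes.

Test two slides before touching the other six. Permeabilize for 20 minutes in 0.5% Triton, then click for 30 minutes, alongside a known EdU-positive section if you can borrow one. Stain the second slide for PCNA instead, with citrate retrieval, to see proliferation independently of EdU delivery.

- If fresh reagents restore the signal, stain the rest. If even the known positive fails, replace the kit. However, if your original three nuclei were really bright, the chemistry probably worked and the next two causes move up.
- If PCNA is scarce too, suspect timing or a weak lesion. Proliferation is low for the first day or two and is usually strong around days three to seven. Compare your DAPI with uninjured retina, looking for loss of ganglion cells and inner nuclear layer nuclei. If those layers are intact, make fresh ouabain and check the dose and intravitreal injection.
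- If PCNA is plentiful and the control clicks, the EdU probably didn't get in, as IP injections leak easily. A typical dose is about 20 microliters of 10 mM, with less for small fish. Make sure the stock is fully dissolved, and pause a few seconds before withdrawing the needle.

Next week, I'd pulse fish at days three and five after lesioning, with three or four per time point and the other eye as a control. Four hours is plenty when the retina is responding. Embed a piece of intestine from each fish beside its eyes, since gut always proliferates and checks delivery and chemistry on the same slide.

If injections remain unreliable, switch to immersion in EdU. Even if this batch never received any, PCNA can still give you proliferation counts from the remaining slides.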